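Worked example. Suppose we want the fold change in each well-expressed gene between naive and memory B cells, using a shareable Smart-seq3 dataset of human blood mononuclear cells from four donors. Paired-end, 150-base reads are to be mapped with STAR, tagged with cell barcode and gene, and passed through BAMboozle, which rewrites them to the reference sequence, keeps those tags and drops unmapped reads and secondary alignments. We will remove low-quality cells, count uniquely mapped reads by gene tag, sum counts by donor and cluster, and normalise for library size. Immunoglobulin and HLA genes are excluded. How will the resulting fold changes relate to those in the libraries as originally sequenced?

I'll follow a read from the library to the final ratio. STAR aligns it using its original sequence, and it then receives its cell barcode and gene tag. Everything that decides which cell and gene it counts towards has therefore happened before BAMboozle sees it.

My first worry is the rewriting. Replacing mismatches and resolving indels or clipped bases can shift a read's ends, perhaps across an exon boundary or into a neighbouring gene. That could matter if I remapped the reads or reassigned them by position, but I am counting an existing tag, which stays the same. The donor's sequence variation is lost, and my count doesn't use it.

Next I wonder about the discarded records. Unmapped reads have no gene, and secondary alignments belong to multimapping reads, so neither would enter a count of uniquely mapped reads from the original file. I would judge uniqueness from STAR's original mapping information, since a multimapper's surviving primary alignment is still ambiguous. Any stray additional losses would have to remove about 7% of a gene's reads in just one cell type to shift its log2 fold change by 0.1, and I see no plausible route to that. The genes where heavy mutation or polymorphism most affects alignment, immunoglobulin and HLA, are already excluded.

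Cell filtering, clustering, donor sums and library sizes then inherit the same counts. I expect the naive versus memory fold changes to be essentially identical to those from the original libraries analysed the same way, with no meaningful added noise or bias.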